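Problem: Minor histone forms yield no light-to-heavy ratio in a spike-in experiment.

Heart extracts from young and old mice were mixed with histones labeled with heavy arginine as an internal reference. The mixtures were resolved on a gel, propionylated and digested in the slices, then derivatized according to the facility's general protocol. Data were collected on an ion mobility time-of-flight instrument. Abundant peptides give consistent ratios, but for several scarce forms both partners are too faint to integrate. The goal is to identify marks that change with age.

Probable cause: Check whether the general protocol uses 1% phenyl isocyanate (PIC) for 60 minutes. That recipe suits solution digests but leaves gel-extracted peptides partly unlabeled. Light and heavy partners both lose signal, so the ratios of strong peaks can look sound while weak pairs disappear. Material carried over from the gel might consume the reagent, although this is untested.

Correction: Use a fivefold stronger stock together with a 90-minute reaction. Simply leaving the old mixture for longer cannot be assumed to work.

1. Recover the peptides with 50% acetonitrile followed by 100% acetonitrile. Leave out formic acid, which interferes with labeling.
2. Evaporate to less than 3 µl and make up to 9 µl with water. Add 1 µl of 1 M triethylammonium bicarbonate to reach pH 8.5.
3. Just before use, mix 5 µl of PIC with 95 µl of acetonitrile. Work in a fume hood, since PIC is toxic to inhale.
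4. Add 3 µl of this 5% stock to the 10 µl sample, giving about 105 mM, and keep it at 37 °C for 90 minutes.
5. Add 8 µl of 1% trifluoroacetic acid, dilute to lower the acetonitrile content, and desalt.
6. Separate the now more hydrophobic peptides with an initial gradient of 10–45% B over 50 minutes, where B is 80% acetonitrile with 0.1% formic acid.

Verification: These conditions originate in one laboratory, so try them on an expendable gel sample. Search with N-terminal PIC (+119.0371 Da) as variable, since a fixed setting hides failures. For several abundant peptides, calculate labeled area ÷ (labeled area + unlabeled area). Use this only to compare preparations, because the forms ionize differently and short unlabeled peptides may be missed. If much unlabeled signal persists, check the pH and reagent freshness, then adjust concentration and time separately.

Limit: Even with good labeling, full coverage of the H3K27/H3K36 peptide takes roughly 100,000 cells.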